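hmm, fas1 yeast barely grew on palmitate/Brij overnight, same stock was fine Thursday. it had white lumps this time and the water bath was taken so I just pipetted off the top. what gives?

Your cells probably got very little palmitate. The white lumps were almost certainly palmitate that had come out of the Brij as the stock cooled, so the liquid on top was mostly detergent. A fas1 mutant can't make up the difference and stalls once its reserves run out.

Heat the whole stock to about 70°C, mixing until no lumps remain, since palmitic acid melts at about 63°C. A heat block or a beaker of hot water will do if the bath is taken. Add it while still clear to prewarmed medium, swirl immediately, and let that reach 30°C before inoculating. If you removed much liquid, the remaining stock is now too concentrated, so make a fresh one for anything quantitative. Do the same if it won't clear.

Restart from a fresh plate or a properly supplemented culture, because fas1 cells lose viability quickly without fatty acid. Run a tube with about 1% Tween 40 alongside as an independent palmitate source. If only that tube grows, remake the stock, and if neither does, go back to your frozen cells.

While the stock is hot and uniform, split it into single-use tubes that fit the heat block, so you won't need the bath next time.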